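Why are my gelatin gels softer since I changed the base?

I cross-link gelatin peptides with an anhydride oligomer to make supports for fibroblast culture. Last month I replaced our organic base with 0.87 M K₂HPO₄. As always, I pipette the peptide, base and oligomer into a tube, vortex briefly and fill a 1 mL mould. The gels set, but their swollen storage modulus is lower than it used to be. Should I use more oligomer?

Best answer: Change your mixing order before changing any amounts. Strong phosphate throws a white precipitate when it hits gelatin peptide. That will dissolve again, but your oligomer is already cross-linking around it, which is the likely reason for your soft gels.

Put 400 µL of 37.5% (w/v) peptide in the tube with 100 µL of your phosphate. Now mix well for 30 s or more, and don't move on until every trace of white has gone. That is the step that matters most. Only then add 500 µL of 7% oligomer in DMF, start your timer, vortex for 5 s and fill the mould straight away.

Don't let the cloudiness tempt you into using less phosphate, because you need it to keep the amines unprotonated. Don't save it for last either, since the precipitate would then have to dissolve mid-reaction.

Allow about three times your old gelation time. This hasn't been checked across many formulations, so make sure your own gelatin clears, and compare the swollen modulus with that of a fresh organic-base gel.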